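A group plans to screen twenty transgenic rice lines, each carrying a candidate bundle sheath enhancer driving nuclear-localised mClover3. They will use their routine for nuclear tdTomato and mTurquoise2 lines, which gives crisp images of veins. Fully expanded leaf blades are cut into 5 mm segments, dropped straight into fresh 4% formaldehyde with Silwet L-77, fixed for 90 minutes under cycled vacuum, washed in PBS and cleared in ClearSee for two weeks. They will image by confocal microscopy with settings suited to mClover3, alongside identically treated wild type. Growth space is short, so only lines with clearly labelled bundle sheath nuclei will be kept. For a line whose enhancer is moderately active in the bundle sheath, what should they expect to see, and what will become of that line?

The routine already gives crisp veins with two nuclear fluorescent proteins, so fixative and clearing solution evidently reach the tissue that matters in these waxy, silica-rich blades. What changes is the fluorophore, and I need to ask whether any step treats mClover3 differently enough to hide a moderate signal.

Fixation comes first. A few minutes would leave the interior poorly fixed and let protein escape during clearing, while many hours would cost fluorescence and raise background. Where does ninety minutes fall for mClover3? The group has only shown that it is adequate for two other proteins. Behind an intact waxy surface, it could leave little margin for one that needs more protection from the clearing solution. A moderate signal has less to spare than a strong one, and discarding plants makes a false negative permanent.

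I can't calculate the required time from the facts given. Experimental evidence from rice blades, which is still thin, says that mClover3 is more demanding than those two and needs both surface scraping and three hours in fixative. Better fixative access may explain the benefit of scraping, but that is unproven.

As planned, then, I expect nicely cleared veins with weak or missing nuclear fluorescence, and a useful line could easily be scored negative and lost. I would scrape the adaxial face two or three times, fix for three hours while cycling the vacuum every fifteen minutes, and then wash and clear. Since wild type reveals only background, I would also carry through a leaf already seen to be positive when scraped and imaged live, and cull only if it stays bright. I am fairly sure of the direction of the problem, less so of its severity.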